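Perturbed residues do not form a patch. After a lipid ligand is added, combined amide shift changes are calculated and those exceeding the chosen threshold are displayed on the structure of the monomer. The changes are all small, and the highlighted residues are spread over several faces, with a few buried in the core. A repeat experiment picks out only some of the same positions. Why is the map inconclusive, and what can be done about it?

Most likely the shifts are so close to the measurement error that the threshold is selecting noise. A cutoff such as the mean plus one standard deviation picks out residues even when nothing binds, which explains the poor repeatability. The causes to consider, likeliest first, are these.

1. Too little protein is bound. Lipids aggregate and stick to tubes, so the available concentration may be far below the nominal one. Use more ligand, a short-chain analogue or the soluble headgroup, or present it in micelles or bicelles against a carrier-only reference.
2. The samples are mismatched. Small differences in pH, salt, solvent or temperature cause scattered shifts, with pH particularly affecting residues near histidines. Prepare both components in the same buffer, check the final pH, and run a vehicle-only titration.
3. The bound state is invisible. Protein on a large lipid aggregate broadens beyond detection, leaving mainly free protein to measure. Plot dilution-corrected intensity ratios. Local losses can reveal the site, while uniform loss suggests slow exchange with large particles, or precipitation.
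4. The shifts are real but the display misleads. Buried residues may report a conformational change or line an internal lipid cavity. If the protein oligomerises, separate faces may meet across subunits, so inspect the biological assembly.

Start by checking intensities in the existing data and plotting the shifts from one run against the other. Then compare two independently prepared ligand-free samples to measure the error, and run four or five ligand concentrations. Keep only well-resolved peaks that move by more than about three times that error, progressively and in the same direction in both runs. Colour these on a continuous scale, marking unassigned residues separately, since gaps can hide a patch.

If nothing survives, report that no site was resolved and confirm binding independently, for example by liposome flotation. If it does bind, a spin-labelled lipid gives more direct evidence of proximity through paramagnetic broadening, and mutations can then test the proposed site.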